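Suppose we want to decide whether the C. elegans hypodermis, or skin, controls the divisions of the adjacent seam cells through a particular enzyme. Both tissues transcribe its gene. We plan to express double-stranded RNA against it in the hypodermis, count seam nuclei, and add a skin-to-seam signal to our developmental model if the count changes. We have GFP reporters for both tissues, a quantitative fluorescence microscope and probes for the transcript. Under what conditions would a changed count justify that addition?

A changed count implicates the hypodermis only if the seam keeps its own transcripts. Silencing RNA could be made in the seam or imported into it, so we treat each route in turn.

First consider local production. The customary dpy-7 promoter is weakly active in dividing C. elegans seam cells, which would confound the inference. We therefore choose dpy-7syn1, a hypodermis-only variant with two altered GATA sites. Behind it we place an outron (a leader removed by trans-splicing), a few hundred base pairs of target exon, srf-3a intron 5, the inverted fragment and the p10 3′UTR. The transcript folds into a hairpin.

Next consider import. If spread were inevitable, both tissues would go dark. Yet a hypodermal GFP hairpin in C. elegans strongly silences hypodermal GFP with no visible loss of the seam reporter scm::GFP. We can thus begin with normal transport, but because laboratories obtain differing results on spread, we measure it using a GFP hairpin, a red co-marker and preferably single-copy reporters.

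Measured intensity is reporter signal plus background, so the fraction remaining in each tissue is:

R = (carrier intensity − background) / (non-carrier sibling intensity − background).

Stage and exposure must match for their effects to cancel, and no pixels can be saturated.

If hypodermal R stays near one, silencing has failed and we make new lines. If both ratios fall, we remove import with a sid-1 mutation. Seam recovery with continued hypodermal silencing indicates transport, so we keep that background. Two persistently low ratios suggest promoter leakage, so we verify the promoter or lower the transgene dose. If only hypodermal R falls, we substitute the enzyme's fragment.

Finally, R describes a reporter, and sparing of an endogenous gene does not follow from it. We count the enzyme's transcripts by single-molecule fluorescence in situ hybridization. If they fall in the hypodermis, hold steady in the seam, and seam number changes, we add the hypodermal influence to the model.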